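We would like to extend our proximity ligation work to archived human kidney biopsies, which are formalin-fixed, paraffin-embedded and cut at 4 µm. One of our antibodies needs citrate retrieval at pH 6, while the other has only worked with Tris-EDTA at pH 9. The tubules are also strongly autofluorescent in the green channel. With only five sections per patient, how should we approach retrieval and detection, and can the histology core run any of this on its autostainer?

Try Tris-EDTA at pH 9 for both antibodies, with far-red detection. Many antibodies specified for citrate also work at pH 9, while the reverse has less chance here. Optimize on spare kidney, fixed similarly, before touching the biopsies.

1. Test each antibody by ordinary immunostaining after 10, 20 and 30 minutes at 95 to 98 °C, then confirm the best shared condition by PLA.
2. If pH 9 fails, try EDTA at pH 8, then sequential citrate and Tris-EDTA retrieval, watching for tissue loss. Failing that, replace one antibody.
3. Image an unstained section in every channel, and keep green for tubular anatomy. If far-red background persists, try Sudan Black cautiously, since it can add far-red fluorescence, or use chromogenic PLA with a peroxidase block.
4. Allocate two sections per patient to PLA, one to each single-antibody control and one to reserve. Include positive control tissue in every run, and score spots per tubular area, blind.

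The core can do dewaxing and retrieval, which improves consistency, and return the slides wet in buffer for manual PLA. Full automation needs an open research platform, such as BOND RX or Discovery Ultra, and compatible reagents. Optimize using the core's own retrieval buffer, and use charged slides because pH 9 tends to lift sections.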